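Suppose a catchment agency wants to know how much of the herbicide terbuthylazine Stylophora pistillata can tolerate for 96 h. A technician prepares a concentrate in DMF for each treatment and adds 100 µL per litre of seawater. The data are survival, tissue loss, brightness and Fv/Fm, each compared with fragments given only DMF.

Each response combines background, solvent, herbicide and any interaction. Subtracting the solvent control leaves herbicide plus interaction, whose size is unknown. Nor does a normal control imply no stress: Montipora digitata can eject mesenterial filaments below this DMF dose, while those four readings tolerate about fifteenfold more. Stylophora may differ.

Zero solvent removes both unwanted terms. Therefore stir excess herbicide in seawater for 48 h, settle it for an hour, then dilute and assay the middle 80%. Failing that, keep DMF around 6 µL/L or below and count filament-ejecting fragments against seawater-only controls.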